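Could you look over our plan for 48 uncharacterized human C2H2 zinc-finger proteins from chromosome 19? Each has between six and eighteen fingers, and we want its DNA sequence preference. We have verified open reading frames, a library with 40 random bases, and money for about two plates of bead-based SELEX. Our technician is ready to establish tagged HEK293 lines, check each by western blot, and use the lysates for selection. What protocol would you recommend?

Hold off on the cell lines and translate these proteins in wheat germ extract. That choice is likely to affect your yield more than any other. Budget for motifs from about half your candidates, whereas HEK293 lysate would give you perhaps one in six and E. coli-based translation one in ten. Human cells sound ideal for folding and zinc loading, yet they deliver fewer motifs, for reasons still unknown. When both routes work, the preferences generally agree.

1. Move the inserts into an SP6 wheat germ vector carrying N-terminal eGFP. Give large proteins an array-only version alongside the full-length one.
2. Run high-yield coupled transcription-translation, making 5 µL for each selection in each cycle.
3. Coat protein G magnetic beads with anti-GFP antibody, at 1 µL of slurry per selection.
4. Block plates and beads in BSA for 15 minutes, then wash. Capture the fusions for an hour at room temperature and rinse out the extract and template DNA.
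5. Add your library for an hour in mild, zinc-supplemented buffer at pH 7 with about 140 mM KCl. Wash extensively.
6. Follow every amplification with one more cycle using fresh primers and nucleotides, and treat with mung bean nuclease to curb single-stranded artifacts.

Your technician's blots can reveal failed expression, as can fluorescence, but preparations that give no motif usually look fine too. Score success by motif enrichment, confirmed in an independent assay or at least a replicate. A match to the zinc-finger recognition code adds support, but a mismatch is no reason to discard a motif, and long arrays may have several.

The size of the wheat germ advantage is uncertain because construct and protocol differences may contribute. You can check it by testing matched constructs, including known binders, in one batch. Use HEK293 for failures or proteins likely to need mammalian partners or modifications, accepting that some may have no sequence preference.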